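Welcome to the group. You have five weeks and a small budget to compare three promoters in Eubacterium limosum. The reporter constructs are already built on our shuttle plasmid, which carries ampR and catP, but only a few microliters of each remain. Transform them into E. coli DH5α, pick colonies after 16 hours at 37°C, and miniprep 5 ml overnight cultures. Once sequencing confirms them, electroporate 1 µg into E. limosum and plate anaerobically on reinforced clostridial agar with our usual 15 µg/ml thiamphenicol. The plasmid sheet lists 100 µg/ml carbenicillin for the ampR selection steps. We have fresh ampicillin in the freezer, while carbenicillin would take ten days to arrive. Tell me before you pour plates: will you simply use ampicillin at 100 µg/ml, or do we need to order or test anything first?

Ampicillin and carbenicillin select for the same thing, the beta-lactamase encoded by ampR, and 100 µg/ml is a standard concentration for either in DH5α. Carbenicillin is more stable, so I need to decide whether any step here depends on that stability.

A colony only tells me that cells grew where the drug was absent or being destroyed. Secreted or leaked enzyme can clear the surrounding agar and let plasmid-free satellites grow. But those mainly become troublesome with long incubations or old plates. With fresh drug and picking at 16 hours, any satellites should be tiny and easy to distinguish from transformants.

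A turbid overnight culture could likewise contain cells that lost the plasmid after the ampicillin was used up. That matters for serial passage or protein expression, but in a single 5 ml culture the plausible cost is some yield. I will measure the DNA to get 1 µg anyway, and sequencing will establish its identity, so plasmid-free growth cannot pass as a good construct.

Having only a few microliters makes me ask whether a failed plate could cost me a construct. A transformation typically needs a microliter or less of intact plasmid, though, and resistant cells should recover about equally well on either drug. The stock is fresh, so I have no reason to suspect it and run a separate trial.

Could the substitution reach the promoter comparison? Selection in E. limosum uses thiamphenicol and catP, and all that passes from E. coli is purified DNA. The choice of beta-lactam does not change its sequence or methylation, so I see no route to an effect on electroporation or reporter signal. Waiting would spend ten of my 35 days for no useful gain.

I am very confident in the substitution. I will pour the plates with ampicillin at 100 µg/ml and use the same in the overnight cultures, with nothing to order or test first.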